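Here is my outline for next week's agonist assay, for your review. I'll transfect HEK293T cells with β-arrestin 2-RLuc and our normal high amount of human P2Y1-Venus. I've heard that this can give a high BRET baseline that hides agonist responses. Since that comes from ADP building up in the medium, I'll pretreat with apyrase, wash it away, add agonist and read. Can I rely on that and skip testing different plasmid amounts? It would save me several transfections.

Clearing the medium with apyrase is what most people would try first, but the raised P2Y1 baseline persists when apyrase is present. It therefore probably reflects spontaneous receptor activity, although nucleotides released close to the receptor could still contribute. Your shortcut would leave you with the same difficulty: abundant receptor has already recruited arrestin by the time the agonist arrives. Lowering expression works whichever explanation is right, so those extra transfections are the part to keep.

Please revise the outline as follows.

1. Prepare three receptor conditions: your normal amount, 10-fold less and 100-fold less. Use an identical amount of arrestin plasmid in each, and add a fourth condition with tagged arrestin only.

2. Check that donor luminescence is constant across the conditions, so that changes in BRET are not confused with changes in the amount of tagged arrestin.

3. Divide each condition among vehicle, 10 µM ADP and 10 µM MRS2179, the inverse agonist. Read 15 minutes after addition. You can drop the apyrase pretreatment.

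4. Compare each vehicle reading with arrestin alone to see how far the baseline is raised. Compare ADP and MRS2179 with vehicle from the same transfection to get their responses.

5. Look for a high baseline that falls with MRS2179, together with an ADP response that appears as the plasmid is reduced. That combination shows that expression was masking the agonist. Expect the MRS2179 response to disappear at low expression, where it has little baseline to act on.

6. Repeat the promising level in a fresh transfection. Describe the result as the ADP response at that expression level, without assuming you have recovered its full effect.

Then run next week's agonists at the level with the clearest reproducible rise, and keep your normal high amount for inverse agonist work.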